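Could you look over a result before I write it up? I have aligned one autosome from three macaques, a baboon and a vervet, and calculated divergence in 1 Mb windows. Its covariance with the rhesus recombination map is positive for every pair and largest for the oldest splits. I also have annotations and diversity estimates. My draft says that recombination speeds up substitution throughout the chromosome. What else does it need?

The word "throughout" needs a test. Highly recombining ends that diverge just a few percent faster, perhaps through GC-biased gene conversion, can produce your result while the interior runs the opposite way.

Plot divergence by position and see whether the tips lift as splits deepen. If they do, recalculate every covariance using only the middle half, then try boundaries on either side of where the lift begins. If the fast regions lie elsewhere, do not trim the ends.

Regress both sets of covariances on split time. Half the slope estimates the covariance between substitution rate and recombination. Get intervals by drawing the same genomic blocks for all pairs, since your vervet comparisons largely repeat one another.

Should the interior values be negative and declining, write that substitution there is slower where recombination is higher, and give the whole-chromosome result separately. More efficient purifying selection would fit, but examine exon density, GC content and ancestral diversity, and acknowledge mutation rate variation. Support for this reversal is mixed, so check your other autosomes before generalizing.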